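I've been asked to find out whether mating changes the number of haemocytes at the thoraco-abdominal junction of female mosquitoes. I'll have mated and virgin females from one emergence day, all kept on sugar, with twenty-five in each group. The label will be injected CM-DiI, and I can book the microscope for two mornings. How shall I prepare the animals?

Age would be the obvious confounder, but they all emerge on the same day.

I'm less comfortable that any cut to expose the site would run through the tissue bordering it. Injured tissue can pick up a dye meant for something else, and then I can't distinguish my targets from the background.

Here that means flight muscle, which takes up CM-DiI once disrupted. Dissected counts would be low, by an amount that could vary with each tear. A modest effect of mating might vanish, and I'd call it no effect.

So I'll count them whole. I'll inject about 75 µM CM-DiI with 0.75 mM Hoechst, away from the junction, and allow 20 minutes at 27°C. Each chilled female goes dorsal side up, wings aside, with nothing pressing on her thorax. I'll count through the cuticle at once, checking that visibility is similar in both groups. Dissecting the spermatheca to confirm mating can wait until her count is written down.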